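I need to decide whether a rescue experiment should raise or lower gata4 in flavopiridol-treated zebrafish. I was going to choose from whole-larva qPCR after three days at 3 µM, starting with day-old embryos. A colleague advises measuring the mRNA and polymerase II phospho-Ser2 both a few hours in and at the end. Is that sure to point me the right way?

Yes, it will show whether your endpoint disagrees with the initial response, and whether phosphorylation is suppressed at each time. Without it, you could design the rescue backwards, because gata4 first drops and later overshoots, while phospho-Ser2 returns to normal even with daily redosing. It cannot promise that undoing the early change will rescue the fish, which remains to be tested. Run both collections with age-matched vehicle controls, find the earliest one with lowered phospho-Ser2, and design your first rescue to oppose the gata4 change you see there.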